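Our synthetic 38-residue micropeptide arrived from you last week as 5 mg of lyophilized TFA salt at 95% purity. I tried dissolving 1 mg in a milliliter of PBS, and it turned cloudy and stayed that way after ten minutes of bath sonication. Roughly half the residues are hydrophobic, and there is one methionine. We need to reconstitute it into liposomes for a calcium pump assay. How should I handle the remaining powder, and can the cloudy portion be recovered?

Dissolve the remaining powder in an organic solvent and combine it with the lipid before it meets buffer. The cloudy portion is probably recoverable, since a peptide this hydrophobic usually just aggregates in PBS.

Let the vial reach room temperature before opening, then test about 0.2 mg in trifluoroethanol (TFE) at 1 to 2 mg/mL. If it doesn't clear, use hexafluoroisopropanol (HFIP) for 30 to 60 minutes, which breaks up aggregates better. Work in glass in a fume hood. Dissolve the rest in whichever works, aliquot, dry under nitrogen and store desiccated at -20 °C or below. Avoid DMSO and further prolonged sonication, as both can oxidize methionine.

For reconstitution, mix the dissolved peptide with your lipids in chloroform, dry to a film and leave under vacuum for at least two hours. If your pump is SERCA, a usual starting point is about five peptides per pump. Hydrate the film, solubilize with C12E8 or your established detergent, add the pump, and remove the detergent gradually with Bio-Beads. Prepare peptide-free liposomes with the same solvent treatment, because residual solvent can alter activity and calcium leak.

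To recover the cloudy milligram, spin at about 16,000 g for 15 minutes and keep both fractions. Rinse the pellet briefly with cold water to remove salt, lyophilize it and dissolve in HFIP. If little pellets, lyophilize the whole sample, extract with HFIP and spin out the salts. Check by LC-MS if you can, looking for the 16 Da increase from oxidation, and use this portion for pilot runs.

Bear in mind that 95% purity isn't peptide content. Counterions and water often make up 10 to 30% of the weight, so quantify by absorbance at 280 nm if there is a tryptophan or tyrosine, or otherwise by amino acid analysis. Before trusting a negative assay, confirm incorporation by running floated liposomes on a Tricine gel.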